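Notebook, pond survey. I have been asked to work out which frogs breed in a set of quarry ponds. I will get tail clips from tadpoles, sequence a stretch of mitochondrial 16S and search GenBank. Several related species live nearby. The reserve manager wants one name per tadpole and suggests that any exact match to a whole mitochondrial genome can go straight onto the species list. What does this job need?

Exactness won't vouch for a label. In ticks, *Ixodes acuminatus* 16S perfectly matches an "*I. ricinus*" mitogenome, probably a faulty record, and no cutoff excludes it. Frog records might mislead me too.

I'll look up 16S for every local candidate, synonyms included, then build a bootstrapped maximum-likelihood tree of just my amplicon from the tadpoles, their hits and several independently identified frogs per species. I'll list a name when tadpole and hit both join that species and no candidate is missing. The rest stay provisional until morphology and COI back them.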